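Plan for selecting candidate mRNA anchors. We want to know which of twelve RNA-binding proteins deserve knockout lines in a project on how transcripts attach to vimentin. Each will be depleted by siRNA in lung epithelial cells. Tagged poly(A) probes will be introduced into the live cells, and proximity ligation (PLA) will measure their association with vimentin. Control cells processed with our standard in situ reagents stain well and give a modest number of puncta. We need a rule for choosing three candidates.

The natural first move is to keep the paraformaldehyde (PFA) fixation of in situ protocols and rank knockdowns by lost puncta. Yet PFA can leave real mRNA-vimentin contacts undetected, even when made in cytoskeletal buffer. A baseline pushed toward background makes partial losses hard to resolve, so the shortlist could reflect noise.

We will settle fixation before ranking anything. Because the probes bind while cells are alive, we can use what suits vimentin: 10 minutes of methanol, then 2 minutes of acetone. This should raise PLA counts without measurably reducing probe signal.

That advantage is not established across antibodies and cell lines. On two occasions, we will process about 30 control cells per fixative through the entire assay, since equally good staining can conceal unequal PLA yields. Each fixative will have an untagged-probe control and a sample given 6 mM acrylamide for 4 hours, both expected to be almost empty. The preparation with the strongest specific signal, retained probe and intact filaments will be used throughout.

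We will then calculate puncta per probe volume, divide each knockdown's mean by the nontargeting control's, and advance the three largest reproducible decreases.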